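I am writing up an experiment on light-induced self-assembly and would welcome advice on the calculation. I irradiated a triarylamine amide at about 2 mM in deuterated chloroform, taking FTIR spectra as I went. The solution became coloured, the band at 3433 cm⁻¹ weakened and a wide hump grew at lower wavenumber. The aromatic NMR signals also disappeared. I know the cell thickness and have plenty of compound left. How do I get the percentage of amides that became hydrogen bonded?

You can get an upper limit, but your observations do not yet establish any increase. The colour suggests photo-oxidation. Radical cations deplete the free N–H band, and apparently do the same to neutral partners through mixed-valence association. A few percent of radicals may inflate apparent bonding by a couple of tens of points. Exchange with radicals can also wipe out NMR signals without assembly.

Start again with a divided solution. Record one half immediately before irradiation and at intervals during it. Give the other the same age and thermal history in darkness, since solutions at this concentration can assemble spontaneously.

For every spectrum, evaluate α = 1 − A/(cℓε). Use the integrated 3433 cm⁻¹ absorbance for A, total molecular concentration for c and cell thickness for ℓ. Obtain the integrated molar absorptivity ε from an unexposed solution dilute enough to be fully dissociated.

Now locate your hump. Ordinary stacks appear near 3290 cm⁻¹ with a partner at 1655 cm⁻¹. A very broad band near 3200 cm⁻¹ with a sharp partner at 1566 cm⁻¹ belongs to oxidised and mixed-valence species. Both processes drain 3433 and 1683 cm⁻¹, so a red shift alone proves nothing. These positions come from a narrow range of compounds and need checking in yours.

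To check, plot normalised 1566 cm⁻¹ intensity, 820 nm absorbance and EPR radical content, calibrated with TEMPO, against time. If your N–H loss shares their shape, oxidation could account for it. Do not subtract the radical fraction, even for localised radicals, because more molecules are affected than are oxidised.

In the paper, give the starting α as an estimate, put "at most" before the final α and the increase, and state the radical content. Some new bonding remains possible. To claim it, show both stack bands growing beyond the dark half, supported by small-angle scattering or another structural measurement made before the radicals decay.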